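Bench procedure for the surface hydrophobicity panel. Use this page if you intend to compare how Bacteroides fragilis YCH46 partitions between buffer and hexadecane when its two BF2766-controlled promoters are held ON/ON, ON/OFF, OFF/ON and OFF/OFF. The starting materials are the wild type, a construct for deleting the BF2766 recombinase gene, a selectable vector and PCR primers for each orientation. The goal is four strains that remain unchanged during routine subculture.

1. Type a few deletion mutants from each of several independent constructions. Removing BF2766 freezes both promoters in YCH46, and screening colonies can return just one combination.
2. Keep a complete set if you get one. Where lineages differ, screen more for common combinations, since you may need nothing further.
3. If all match or a rare combination is missing, introduce BF2766 into one mutant on a replicating, nonintegrating plasmid. Grow under selection and confirm both orientations of each promoter, because flipping must resume first.
4. Passage several cultures without antibiotic and type about 30 sensitive clones. Plasmid loss refreezes the promoters and yields all four combinations in this strain. The route works, though no advantage over other routes is established.
5. To size a further search, multiply the missing combination's two orientation frequencies, measured by quantitative PCR in those cultures. With this rough frequency p, screen ln(0.05)/ln(1 − p) independent clones for 95% odds of success.
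6. Restreak and confirm stable orientations and the absence of plasmid and gene, since residual recombinase permits flipping. Release the strains that pass.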